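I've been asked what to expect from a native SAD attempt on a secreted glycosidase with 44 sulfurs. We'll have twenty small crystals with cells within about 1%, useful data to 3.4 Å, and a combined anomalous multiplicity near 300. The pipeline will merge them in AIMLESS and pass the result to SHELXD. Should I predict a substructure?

That multiplicity is tempting, but I'm relying on averaging to expose a minute contrast across many samples. Averaging deals with random scatter. It cannot be trusted to remove errors in the scaling itself.

My contrast is about 1% between Friedel mates, and such errors are the probable reason that conventional merges can lose it. So I shouldn't be surprised by an anomalous correlation near zero and hardly any correct sites, even from solvable data. We would then blame good crystals.

My forecast is that success may hinge on the merging program. Before anyone discards or grows crystals, I'll run all twenty consistently indexed, unmerged sets through phenix.scale_and_merge, keeping mates separate, for its local scaling and anomalous weighting. A half-set correlation around 0.6 would be encouraging, though no guarantee. I'll run up to 10,000 SHELXD trials, look for a separate high-scoring group, and confirm it by density modification.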